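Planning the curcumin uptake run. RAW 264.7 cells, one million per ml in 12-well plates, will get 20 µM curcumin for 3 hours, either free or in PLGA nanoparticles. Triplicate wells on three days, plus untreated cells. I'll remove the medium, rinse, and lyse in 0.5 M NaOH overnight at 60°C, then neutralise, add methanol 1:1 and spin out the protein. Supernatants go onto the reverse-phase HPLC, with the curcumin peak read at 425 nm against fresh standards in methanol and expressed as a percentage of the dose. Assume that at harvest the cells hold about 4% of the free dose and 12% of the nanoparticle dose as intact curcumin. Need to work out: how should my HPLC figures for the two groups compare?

The HPLC peak at 425 nm reports curcumin that still has its extended conjugated structure at injection. Some could be lost with precipitated protein, but that would cause only partial under-recovery. The larger question is whether any survives lysis.

Curcumin is unstable in alkali, and 0.5 M NaOH overnight at 60°C is harsh enough to destroy essentially all of it. Products such as ferulic acid and vanillin elute elsewhere and barely absorb at 425 nm, and neutralisation cannot reassemble them. Encapsulation offers little protection, because hot alkali also hydrolyses PLGA early in the incubation. Fresh methanol standards bypass this treatment, so calibration will look normal while loaded cells resemble cells that took up nothing.

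Both groups should therefore read near zero or below the quantification limit, like the untreated cells, rather than 4% and 12%. Any ratio between residual traces would be unreliable. Instead, the rinsed cells should be extracted promptly, cold and protected from light, with acidified acetonitrile and sonication to release both free and encapsulated drug. Untreated cells spiked with each formulation before extraction will establish recovery, after which the threefold difference should be measurable.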